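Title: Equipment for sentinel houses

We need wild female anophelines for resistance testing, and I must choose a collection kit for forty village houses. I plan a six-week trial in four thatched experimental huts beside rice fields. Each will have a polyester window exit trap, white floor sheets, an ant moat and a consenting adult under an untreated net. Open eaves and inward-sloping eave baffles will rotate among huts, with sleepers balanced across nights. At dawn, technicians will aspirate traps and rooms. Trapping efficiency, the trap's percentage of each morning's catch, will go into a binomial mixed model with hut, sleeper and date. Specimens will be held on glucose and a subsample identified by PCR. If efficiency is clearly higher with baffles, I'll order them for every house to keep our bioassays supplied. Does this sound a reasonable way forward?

I find it helpful to follow one female through the night. She arrives from the rice fields, tracks the sleeper's odor to the eaves and tries to enter. Frustrated by the net, she eventually rests indoors, leaves through the eaves or heads for the window at first light. Baffles make escape through the eaves harder, which should steer her into the trap. However, they also narrow her entrance and may alter the odor plume, so she may never come in. Results are mixed on whether baffles really reduce entry.

That matters because a female who turns away, or enters and escapes, appears nowhere in the morning's catch. The percentage describes only where the remaining mosquitoes ended up. As an invented illustration, open eaves might put forty of a hundred in the trap, while baffles put thirty of forty there. Efficiency climbs from 40 to 75 percent while your supply falls by a quarter. Baffles could well increase the supply instead, but a binomial model conditions on the total and cannot distinguish those outcomes.

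Once trapped, she waits, probably unfed and losing water. Dawn collection and glucose should limit that stress, so I see no reason to alter the handling, although a dead or damaged female is useless for a bioassay. Ants could remove fallen specimens, but the moats and sheets cover that. Differences in attractiveness among huts and sleepers are handled by rotation, and untreated nets avoid killing susceptible females before testing. Village houses will probably be leakier than the huts, so I would expect any benefit to shrink somewhat there.

I would run the trial with one change: base the purchase on the number of live, testable female anophelines per hut-night, from whichever collections you will actually make in the villages. Analyze that with a negative binomial mixed model using the same terms, keeping efficiency as a secondary description. I am confident that the percentage alone risks prompting the wrong order, though I cannot predict which arrangement will yield more.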